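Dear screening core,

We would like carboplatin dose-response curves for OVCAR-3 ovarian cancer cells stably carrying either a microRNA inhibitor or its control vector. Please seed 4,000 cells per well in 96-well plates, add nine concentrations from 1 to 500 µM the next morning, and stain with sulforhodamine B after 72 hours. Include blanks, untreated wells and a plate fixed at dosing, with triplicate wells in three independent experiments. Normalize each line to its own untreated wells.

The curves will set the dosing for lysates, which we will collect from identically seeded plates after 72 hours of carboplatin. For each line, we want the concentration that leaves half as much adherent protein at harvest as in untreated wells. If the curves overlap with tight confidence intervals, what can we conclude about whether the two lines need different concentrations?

Sulforhodamine B stains the protein left attached to the well, which is exactly the quantity you want to halve. My first concern with carboplatin would normally be that arrested cells keep enlarging, so protein can overstate the number of survivors. That would matter for a claim about killing, but enlarged cells will contribute their protein to your lysates too, and detached cells will be lost from both measurements.

I also wondered whether 72 hours is too short, since OVCAR-3 grows fairly slowly and platinum damage takes time to kill. However, you will harvest at 72 hours, so later deaths have no bearing on the dose. Nor do I expect trouble transferring the result to the lysate plates, because they are seeded identically.

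The microRNA inhibitor could change the growth rate, and a faster line can look more sensitive when normalized to its own untreated wells. Yet your target is defined against those same wells, so any growth effect properly belongs in the answer. The relevant value is where the blank-corrected signal falls to half of untreated. The plate fixed at dosing will show whether that represents slowed growth or net loss, without entering the calculation.

That leaves range and precision. I expect 1 to 500 µM to bracket the halfway point, and the curves will show directly whether it does. Three independent experiments capture variation between days, so tight intervals around overlapping curves would leave room for only a small difference in the required concentration.

Given that result, I would conclude with good confidence that the two lines do not need different concentrations for your purpose, to within the precision of those intervals. This would be a statement about adherent protein at 72 hours, and would leave open whether the inhibitor alters apoptosis or long-term survival. We can run the assay as written and, if the curves overlap, you can dose both lines at their shared halfway concentration.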